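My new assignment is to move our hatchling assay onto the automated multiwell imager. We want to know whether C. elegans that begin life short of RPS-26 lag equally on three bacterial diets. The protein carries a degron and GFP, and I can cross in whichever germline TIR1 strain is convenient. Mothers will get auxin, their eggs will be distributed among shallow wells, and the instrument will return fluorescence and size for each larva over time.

Convenience shouldn't decide the cross. Treating mothers lowers hatchling RPS-26 with sun-1p::TIR1, and those larvae start out growing more slowly. With a gld-1p line, the hatchlings keep their usual amount even after 1 mM auxin. I could fill every well with undepleted larvae and conclude that the shortage is harmless on all three diets. I don't know whether that line makes too little TIR1 or makes it at the wrong place and time, but I can choose without settling that.

I'll keep all mothers well fed on one food at 25°C, and give half of them 250 µM IAA for 24 hours starting at L4. The wells get no auxin. Each diet needs its own controls from untreated mothers of that strain.

The imager must revisit wells every 10 minutes, so I can catch hatching and fit growth from about 2.5 to 6 hours. A late endpoint could miss the lag, since larvae largely recover during L1.

I'm going with sun-1p, and I'll compare diets once GFP per pixel at hatching shows a drop near a tenth.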